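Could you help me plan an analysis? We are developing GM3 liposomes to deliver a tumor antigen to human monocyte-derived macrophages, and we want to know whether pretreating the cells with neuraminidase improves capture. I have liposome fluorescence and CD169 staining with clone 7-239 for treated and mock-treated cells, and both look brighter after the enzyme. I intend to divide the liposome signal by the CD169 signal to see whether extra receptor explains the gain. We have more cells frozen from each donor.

Please hold off on that division, because it could cancel part of the effect you want to measure. Sialic acids on a cell can engage its own Siglec-1 (CD169), restricting access for both liposomes and 7-239. The antibody's nanomolar affinity does not protect it from this masking. Neuraminidase can therefore brighten both signals while receptor number stays the same.

The most useful change is to judge abundance with clone 7D2. It also recognizes the terminal domain and blocks ligand binding, yet its staining changes little on desialylation.

1. Split each donor's macrophages between buffer and Clostridium perfringens neuraminidase. Start with 0.4 U/ml for one hour at 37 °C, and verify that MAL-II staining drops.
2. Titrate both antibodies on both preparations. A plateau on mock-treated cells does not show that all receptors are labeled.
3. Put 7-239, 7D2 and liposomes in separate tubes, since probes can hinder or enhance one another.
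4. Subtract the matching background from every median. For each antibody, divide the treated value by the mock value to obtain R.
5. Divide R for 7-239 by R for 7D2 within each donor. This is an uncalibrated index of unmasking, so do not convert it to a percentage of hidden receptors.
6. Report liposome binding as its own fold change, and confirm that blocking Siglec-1 prevents it.

If the index consistently exceeds one while 7D2 barely moves, the enzyme has made existing receptor more accessible. If both antibodies rise substantially, test for extra receptor by surface biotinylation and immunoblotting.

The support for this clone difference is thin and comes from an overexpressing mouse line, so run that blot on your first donors to validate 7D2 in macrophages. Cells with little masking may show no shift between the clones.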